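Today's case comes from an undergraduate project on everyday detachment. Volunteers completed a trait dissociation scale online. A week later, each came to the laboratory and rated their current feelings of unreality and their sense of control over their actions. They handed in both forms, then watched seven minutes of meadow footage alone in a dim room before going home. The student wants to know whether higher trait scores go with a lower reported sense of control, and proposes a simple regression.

Now, the meadow footage may have caught your attention. When does a film like that cause trouble? Watching it passively, alone and in low light, can raise absorption, and it can raise depersonalization and derealization in people of average or high trait dissociation. If you take measurements afterward and treat those viewers as an untouched comparison group, you can hide an induction's effect. In that design, you would do better to give your controls a factual article to read.

But look at the order of events here. The forms were handed in before the film began. Whatever the volunteers felt while watching, it could not alter answers they had already given, and no viewing group serves as a control.

So the student should go ahead. Plot reported control against trait score, fit the regression, inspect the residuals, and report the slope with its confidence interval. A negative slope means that people higher in trait dissociation tend to report less control. Describe it as an association, as you would with any observational result.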